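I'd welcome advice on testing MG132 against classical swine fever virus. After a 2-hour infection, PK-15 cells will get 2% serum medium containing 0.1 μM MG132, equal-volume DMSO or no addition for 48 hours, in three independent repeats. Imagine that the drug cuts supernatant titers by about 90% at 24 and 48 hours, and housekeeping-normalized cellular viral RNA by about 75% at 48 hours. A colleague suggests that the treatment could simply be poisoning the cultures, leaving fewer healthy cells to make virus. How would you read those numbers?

Your colleague's idea is reasonable in principle, because sustained proteasome inhibition can kill cells, so it helps to work out how much damage it would require. For cell loss alone to cut titers by 90%, you would need roughly a tenth as many productive cells, already by 24 hours. That would be an obviously ruined monolayer. Your 0.1 μM dose is about 50 to 200 times below the 5 to 20 μM commonly used for acute proteasome blockade, and probably gives only partial inhibition. Growth is also slow in 2% serum, and even missing one whole doubling by 24 hours would explain only twofold.

The RNA result is more telling. Having fewer cells lowers viral and housekeeping RNA together, leaving their ratio about unchanged, whereas your ratio falls fourfold. The remaining cells therefore contain less viral RNA on average. The further 2.5-fold gap between RNA and titer could include some cell loss, but could equally reflect titration error or less infectious virus per genome. Cumulative poisoning would also tend to widen the titer difference between 24 and 48 hours, and yours stays steady. Subtle cell stress is not excluded, but it is unlikely to account for most of this effect at such a low dose.

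Provided the DMSO and untreated cultures agree, I would read your numbers as a real antiviral effect, with about tenfold less infectious output and fourfold less viral RNA accumulation, probably arising after initial entry. Go ahead with the design, and document cell counts and viability in parallel wells at 24 and 48 hours in the same 2% serum medium. I would expect them to be close to the controls, and even a 10 to 20% loss would leave your conclusion intact.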